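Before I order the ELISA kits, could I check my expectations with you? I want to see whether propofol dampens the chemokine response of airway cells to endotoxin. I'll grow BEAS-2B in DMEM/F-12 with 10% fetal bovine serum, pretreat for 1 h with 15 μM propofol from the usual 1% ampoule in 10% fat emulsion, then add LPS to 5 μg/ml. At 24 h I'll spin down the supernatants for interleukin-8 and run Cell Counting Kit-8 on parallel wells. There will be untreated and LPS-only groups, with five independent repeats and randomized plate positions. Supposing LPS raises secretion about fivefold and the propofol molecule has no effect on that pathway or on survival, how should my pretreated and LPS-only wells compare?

Let's follow the signal from the LPS onward. Before reaching its receptor, LPS could partition into the emulsion, which only the pretreated wells receive, so we need the amounts. Propofol at 15 μM is about 2.7 μg/ml, a roughly 3,700-fold dilution of the ampoule. That brings about 27 μg/ml of oil and, for a typical formulation, 3 μg/ml of phospholipid. Our serum already supplies lipid on the order of a hundred μg/ml, including lipoproteins that bind LPS well. To blunt a generous 5 μg/ml challenge, this small addition would have to capture a large share of the LPS, which is unlikely.

Next, the cells make and release interleukin-8. Could the fat alter that, or their survival? We have only about 0.003% oil in albumin-rich medium, so any effect should be slight. Finally, we spin and assay. Some chemokine stays on cells and plastic, equally in both groups, and this soluble protein has little reason to leave with trace droplets. Those droplets should barely affect a washed ELISA or the CCK-8 absorbance.

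We should therefore see pretreated and LPS-only wells match within scatter, both about fivefold above untreated, with similar CCK-8 readings. Go ahead and order the kits. A matched emulsion control would mainly help attribute any suppression you did find.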